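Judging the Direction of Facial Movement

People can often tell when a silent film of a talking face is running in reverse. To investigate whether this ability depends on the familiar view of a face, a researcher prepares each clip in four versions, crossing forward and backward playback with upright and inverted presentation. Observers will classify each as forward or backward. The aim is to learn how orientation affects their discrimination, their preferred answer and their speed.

Shuffling all four versions together seems safest, but it can create differences in bias and speed. An upright face looks normal, as does forward motion, so orientation may leak into the answer. Switching orientation may also slow inverted trials disproportionately. The first step below is therefore the most important.

1. Present each orientation in its own block, changing only at a break. Assign half the observers to upright first and half to inverted first.
2. Within each block, randomize equal numbers of forward and backward trials.
3. Match clips across orientations and note which contain blinks. Blinks make direction easier to judge, while clips without them attract more "forward" answers.
4. Accept responses only after the clip ends, so that viewing time is equal.
5. For each observer and condition, find H, the proportion of forward clips called "forward", and F, the proportion of backward clips called "forward". Calculate sensitivity as d′ = z(H) − z(F) and criterion as c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal. Negative c means a preference for "forward".
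6. Compare d′, c and log reaction times across orientations, and check whether the effects depend on block order. Also compare each criterion with zero, since an overall "forward" preference can persist.

Expect an upright advantage of roughly half a d′ unit with either design. The criterion and speed differences, by contrast, may become undetectable with blocking. If you already have interleaved data, report the sensitivity effect and explain that the other two may reflect response association and switching costs.

The evidence is limited, the mechanisms remain hypotheses, and small effects may survive blocking. To check, randomly assign observers to blocked or interleaved designs with equal trial counts and test the design-by-orientation interaction. Interleaving remains reasonable for inconspicuous factors unrelated to the answers, or when switching is itself the subject.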